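## Faint labeling in long-fixed human brain

In free-floating sections of human brain stored in fixative for years, some antibodies and samples label faintly or only near the surface after one 72-hour primary incubation. Further rounds of fresh primary antibody improve labeling across the section and in depth, without antigen retrieval or clearing. If you read the first weak stain as proof that the epitopes are gone, you risk discarding usable tissue or a usable antibody.

Poor penetration and low antigenicity are possible causes of the weak stain, but both are unproven. The gain could also come from the extra incubation time rather than from fresh antibody.

## Ultraviolet exposure and repeated rounds

Before labeling, expose sections in PBS to a 30-watt ultraviolet lamp for 18–24 hours. This lowers autofluorescence and improves signal-to-noise.

Incubate 50 μm sections with primary antibody for 72 hours at 4 °C in PBS with 0.3% Triton X-100 and 2% horse serum. For antibodies or samples that label poorly, add one or two further 72-hour rounds of fresh primary antibody before washing and applying the secondary. Use the antibody's ordinary dilution (1:200–1:250 for the neuronal antibodies below). Each round costs three days and another dose of antibody.

For 100 μm sections, three 72-hour primary rounds followed by two 2-hour secondary rounds give labeling up to 100 μm deep. This schedule is workable, but is not known to be better than a shorter one.

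## Which tissue and antibodies respond

With extra rounds as needed, the protocol works in control and Alzheimer's tissue, in cortex and hippocampus, after 4–25 years in fixative. Two rounds give usable labeling with some antibodies against neurofilaments, calbindin and synaptic proteins. Many antibodies need only one round in 50 μm sections. Some that work in mouse fail in this tissue, and rescue of those by extra rounds is unproven. For other organs or sections thicker than 100 μm, try spare tissue first.

## Choosing the number of rounds

For 50 μm sections, default to one round. If labeling is poor, stain adjacent sections for one and three rounds, alongside a no-primary control, before committing scarce tissue. Compare them at the surface and mid-depth with identical confocal settings. If the expected structures stand out more clearly from the surrounding background after three rounds, use the extra rounds for that antibody in that tissue. If they do not, try antigen retrieval or another antibody.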